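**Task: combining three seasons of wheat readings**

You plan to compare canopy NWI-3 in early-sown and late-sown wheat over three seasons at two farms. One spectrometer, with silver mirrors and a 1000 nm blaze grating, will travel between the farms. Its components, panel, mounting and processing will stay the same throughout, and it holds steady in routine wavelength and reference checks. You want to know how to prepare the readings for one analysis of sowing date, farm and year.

**Assessment:** These readings can be pooled in the usual way.

Trouble arises when farms or years are measured with different setups. In wheat, two configurations of one spectrometer model that differ in both mirrors and grating give offset NWI-3. This has been noted only in passing, and a white panel can't be counted on to remove it. Anyone combining setups should read the same plots simultaneously with both, correct any systematic difference that matters, and verify the correction on other plots.

Your readings will all come from one unchanged, stable instrument under one protocol. There is no second scale to convert, and the particular mirrors and grating it contains do not alter that.

**Procedure:**

1. At each visit, take dark and white references according to your protocol, and read the plots at the usual height and field of view.
2. Continue the routine instrument checks, and record the date, growth stage and sky conditions with the spectra.
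3. Convert all spectra to reflectance with the same processing, and apply your normal quality screening.
4. Calculate NWI-3 as (R970 − R880)/(R970 + R880), using reflectance at 970 and 880 nm.
5. Average repeated scans to give one value per plot per visit, since scans of one plot are not independent replicates.
6. Put the values in one table, labeled by plot, block, sowing date, farm, year and growth stage.
7. Fit the model that suits your field design, including the interactions of interest and allowing for any repeated visits. Report the estimated differences with their uncertainty.

**Decision:** Replacing the optics or adding another spectrometer would call for a paired check, arranged while the original setup still existed. Your plan involves neither, so combine all three seasons from both farms without an instrument correction.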